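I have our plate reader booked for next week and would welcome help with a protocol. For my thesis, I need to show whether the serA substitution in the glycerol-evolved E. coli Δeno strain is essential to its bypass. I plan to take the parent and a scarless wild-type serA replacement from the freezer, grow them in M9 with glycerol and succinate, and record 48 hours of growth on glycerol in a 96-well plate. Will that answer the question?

Grow your starters on xylose plus succinate, leaving glycerol out until the assay itself. After glycerol plus succinate, some revertant cultures can take off within hours or days, carrying new serA mutations, while others never grow. That can make an essential substitution seem unnecessary. Glycerol most likely gives suppressors a head start in the starter. Xylose supplies the same side of the enolase block, and after it you can expect revertants to remain at baseline for at least five days.

1. Pick about eight separate, verified revertant colonies into individual tubes of M9 containing 40 mM succinate and xylose. A reasonable first guess for xylose is 5 to 10 mM. Give the evolved parent the same medium.
2. Pellet at 6,000 × g for three minutes and wash in carbon-free M9, for three washes in all. This clears carried-over carbon, but it would not rescue your original plan.
3. Set up wells at OD600 0.01 in M9 with 20 mM glycerol. Give each culture a companion well with succinate added, to show that its cells are alive.
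4. Extend your booking to five days or longer. Graph the cultures individually, because a mean curve disguises the occasional escape.
5. Recover any revertant that grows on glycerol alone and sequence its entire serA gene. The replaced codon can still be wild type while a substitution sits elsewhere.

If escapes keep appearing, look upstream, since freezer stocks and maintenance media can contain glycerol. The first thing to try is streaking for single colonies on glycerol-free plates, keeping passages to a minimum.

Treat irregular growth among replicates as a sign of suppressors. It would take consistent growth with no new mutations to suggest that the substitution is dispensable. If the parent grows on glycerol and the revertants grow only in their succinate wells, write that the result supports a requirement for the substitution.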